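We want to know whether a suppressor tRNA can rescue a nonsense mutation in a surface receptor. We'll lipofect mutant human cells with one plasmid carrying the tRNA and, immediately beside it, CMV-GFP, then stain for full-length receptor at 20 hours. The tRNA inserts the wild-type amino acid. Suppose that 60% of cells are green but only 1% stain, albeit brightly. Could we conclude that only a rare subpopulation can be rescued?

One would normally ask whether the inserted residue spoils folding, but yours restores the original protein.

I'm more concerned that your evidence of delivery comes from a highly active gene physically joined to the one under test. Such a marker can impair its partner while performing well itself. It may do so by redirecting the plasmid within the nucleus, although nobody has established that.

GFP would therefore show that the DNA arrived, without showing that the tRNA was made. You could underestimate rescue, and go hunting for a special cell state to explain a property of your vector.

Your imagined result is just what a strong Pol II cassette on a suppressor plasmid can produce: severalfold fewer responding cells, under 2% at 20 hours, with near-normal marker counts and near-normal signal in the responders. It occurs in both tandem and convergent constructs.

Before interpreting anything, move the tRNA to a backbone free of Pol II cassettes, including resistance genes. Test it alone and with a separate GFP plasmid, beside your present construct, at matched copy numbers with promoterless filler. Score stained cells among all live cells. If the vector is responsible, that percentage should rise when the cassette is gone.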